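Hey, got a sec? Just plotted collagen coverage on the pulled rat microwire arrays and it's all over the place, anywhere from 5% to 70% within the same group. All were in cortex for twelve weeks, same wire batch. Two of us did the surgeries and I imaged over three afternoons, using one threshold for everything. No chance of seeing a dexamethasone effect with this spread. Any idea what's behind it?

My first suspect is the pull itself. The capsule tears unpredictably, so you're measuring how much tissue came out on the wires as well as how much formed. In order, I'd consider:

1. Variable tearing or meningeal pickup. Look for sheets or plugs near the base and over the tips, where pulled-out pia could pass for scar. Check whether clean arrays left collagen behind in the brain. Standardise fixation, free the dura and withdraw slowly along the wire axis.

2. Imaging differences. One threshold only works if brightness is stable. Keep power, gain and wire orientation fixed, especially for SHG, and normalise to a reference slide each session.

3. Surgical differences. Dural damage, bleeding and anchoring can all change real fibrosis. Agree on one technique and balance treatments across surgeons.

Start by plotting coverage by imaging day, surgeon and who pulled the array. Then reimage a high and a low array from each afternoon in one sitting. If the values converge, it's imaging, and you can reimage the lot. If they hold and split by person, it's technique. Otherwise, tearing or real variation between animals is likeliest. Rescore blind, separating the base from the intracortical length. If a sheet has visible vessels and you have a pre-insertion photograph, compare them, mirroring the tips-up view. Matching paths indicate native pia, which shouldn't count as fibrosis.

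If you kept the brains, they're your best chance of seeing a dexamethasone effect. Stain for collagen I, GFAP, Iba1 and NeuN, and measure in 50 micrometre bins from the tracks, with each rat as one replicate.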